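Yeast biologists reasonably expect sorbitol to be a gentle osmotic stress. Combined with mating pheromone, though, it can kill about a third of the cells, by an unknown mechanism. Their failure to make a reporter protein then resembles one signaling pathway shutting off another.

Similarly, the pump blocker reserpine, at a dose accepted for related bacteria, hinders the growth of Mycoplasma hyopneumoniae. An antibiotic then seems more potent, and pumps get the credit. In both assays, general impairment imitates specific inhibition.

Worked case

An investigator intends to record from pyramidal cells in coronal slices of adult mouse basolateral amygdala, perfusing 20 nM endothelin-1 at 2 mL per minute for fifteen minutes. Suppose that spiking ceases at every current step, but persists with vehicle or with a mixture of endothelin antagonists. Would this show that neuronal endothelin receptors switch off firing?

The evidence would be an absence of activity under strong treatment, which a compromised preparation also produces. The spikeless neuron corresponds to the reporterless yeast and the stalled culture. Endothelin-1 at 1 nM or more constricts the slice's vessels and disrupts recording, probably by displacing tissue, so inhibition would be overstated. Neither control helps, because vehicle leaves vessels alone and antagonists protect them too.

Complete silencing at this dose cannot be assigned to neuronal receptors. The experiment belongs below the vascular threshold, near 200 pM, a 500-fold dilution of 100 nM stock. The investigator should verify an unchanged vessel diameter, and series resistance within 15% of baseline for 30 minutes. The antagonists can then be tested against the expected response, in which cells fire less but still spike with sufficient current.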